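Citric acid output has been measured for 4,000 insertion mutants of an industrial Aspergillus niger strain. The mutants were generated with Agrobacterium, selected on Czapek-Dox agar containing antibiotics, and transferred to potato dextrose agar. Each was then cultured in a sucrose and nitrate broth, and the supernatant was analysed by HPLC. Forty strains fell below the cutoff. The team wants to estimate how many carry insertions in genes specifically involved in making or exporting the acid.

The usual approach counts all forty as production mutants, reasoning that Czapek-Dox removed any auxotrophs. Its flaw is that no transformant grew alone on those plates. Untransformed hyphae and bacteria may have supplied missing nutrients. That mechanism is unproven, but deficient strains can be recovered, and rich agar then preserves them.

Let a fraction f of N strains be auxotrophs, each with probability p of scoring as a hit. They contribute Nfp hits. With an overall hit rate h, there are Nh hits, so their share is f × p / h.

Acid output requires mycelium, so p approaches one in broth lacking the required nutrient. Here h is 0.01. If f were just 0.002, auxotrophs would make up a fifth of the hits. Because f is unknown, their share must be measured, and the derivation tells us how.

1. Remove every possible food source, since all later steps depend on this. Purify each hit from a single spore on rich agar, confirm that it is free of bacteria, and wash its spores.
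2. Spot equal spore numbers on rich agar, antibiotic-free Czapek-Dox and solidified screening medium. Include the parent, keep strains apart, and score diameter and density after about a week.
3. Test sucrose, glycerol, ethanol and an organic acid as sole carbon sources.
4. Call strains that thrive only on rich agar candidate auxotrophs. Weakness everywhere suggests a general defect, and failure on particular carbon sources suggests a utilization defect.
5. Supply amino acids, vitamins and nucleobases in pools, then singly. Replace nitrate with ammonium to detect assimilation defects. Poor growth alone cannot identify a biosynthetic gene, because peroxisome mutants can look similar.
6. Measure biomass in the screening broth, and check whether supplementation restores both growth and citric acid.

Report the count in each class. Strains with normal biomass and low acid are the best production candidates, and their genes still need confirmation by complementation or independent deletion.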